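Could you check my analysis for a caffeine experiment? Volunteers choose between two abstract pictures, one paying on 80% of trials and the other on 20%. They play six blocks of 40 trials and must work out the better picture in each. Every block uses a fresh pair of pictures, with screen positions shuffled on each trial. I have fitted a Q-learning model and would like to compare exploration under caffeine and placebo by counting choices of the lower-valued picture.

Go ahead with the proportion of lower-valued choices as your exploration score. Reset both values to the same starting level in each block, and extract them as they stood before each choice. Drop ties, then divide each volunteer's lower-valued choices by the number of remaining trials. Compare caffeine with placebo using volunteers as the unit of analysis, and give a confidence interval. As always, check that the model follows the learning curves in both conditions, since the score depends on its values.

This score becomes misleading when the same two options swap payoffs after one has long been preferred. Fitted values then cross quickly while the habit lingers, so choices of the former favourite get counted as exploration, sometimes for dozens of trials.

Your volunteers get new pictures in every block, so a former favourite is never on offer. Shuffling positions also keeps a preferred hand from becoming tied to either picture. You therefore have no carried-over habit to separate out, and your planned analysis suits the question.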